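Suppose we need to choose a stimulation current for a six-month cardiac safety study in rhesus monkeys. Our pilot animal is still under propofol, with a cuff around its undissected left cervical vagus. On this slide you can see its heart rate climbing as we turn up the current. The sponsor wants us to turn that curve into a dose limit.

A limit drawn from this curve could describe two nerves at once. In rhesus monkeys, the sympathetic trunk can hug the vagus or share its wrapping, and stimulating both may reverse the cardiac response. So we first free the trunk under magnification, opening shared epineurium and protecting the fascicles, and replace the cuff with the trunk outside. Then we stimulate for 30 seconds during unassisted breathing. We want respiration reproducibly down by more than a fifth and heart rate barely moving. Evidence for reversal is slight, so check whether the acceleration disappears before rebuilding the curve.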